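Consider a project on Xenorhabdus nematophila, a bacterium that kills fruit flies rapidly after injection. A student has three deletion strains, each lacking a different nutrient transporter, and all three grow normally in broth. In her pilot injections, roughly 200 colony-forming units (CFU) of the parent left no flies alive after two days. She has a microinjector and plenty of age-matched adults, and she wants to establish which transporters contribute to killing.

The usual approach is to pick one small dose that reliably kills every fly, but this favors a finding of no effect. A modestly impaired strain can probably still overwhelm the host, even from a few dozen cells. Neither tight replicates nor an obvious defect in another mutant excludes this saturation. A threefold reduction in dose can change the verdict.

First, and most importantly, dilute the parent in roughly threefold steps until some flies survive. That outcome is what identifies a dose as low.

Next, inject all four strains at the dose where the parent kills about 90–95%, and at one about threefold higher. For a bacterium this lethal, 10 and 30 CFU are reasonable first guesses, but they rest on limited evidence, so let the titration decide. Use more than 50 flies per group in each experiment.

Accept the scatter of small inocula. For a Poisson mean of m cells, the coefficient of variation is 1/√m and the fraction receiving none is exp(−m). At 10 CFU, variation is 32%, yet fewer than 0.01% of flies go uninfected. At 3 CFU, 5% do, which could itself account for the survivors.

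Plate every inoculum, because a slight shortfall near the threshold can imitate attenuation. Score deaths for about four days, since they come later at low doses. At each dose, compare each mutant with the concurrently injected parent by log-rank test, and report both time to death and final survival. Repeat with independent cultures and, ideally, complement the deletions.

Attenuation at both doses suggests a larger contribution, and attenuation only at the lower dose suggests a smaller one. A match at fully lethal doses alone means only that no difference was detected there. None of these results establishes a role in infection by feeding.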